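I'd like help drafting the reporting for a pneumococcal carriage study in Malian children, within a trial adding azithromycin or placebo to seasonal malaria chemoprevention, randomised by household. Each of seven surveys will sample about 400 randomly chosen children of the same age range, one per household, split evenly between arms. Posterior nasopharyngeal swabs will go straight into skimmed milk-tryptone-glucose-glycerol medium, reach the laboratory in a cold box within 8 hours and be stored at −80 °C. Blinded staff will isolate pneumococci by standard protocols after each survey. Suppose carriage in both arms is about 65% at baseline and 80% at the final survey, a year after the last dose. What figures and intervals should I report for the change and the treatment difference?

Household randomisation could widen your intervals through clustering, but sampling one child per household removes that concern within a survey. Occasional resampling of households across surveys should matter little, so ordinary binomial calculations with 200 children per arm are reasonable.

I also considered whether better recovery of pneumococci could explain the rise. Recovery would have to improve by nearly a quarter, which is unlikely with the same medium, prompt cold transport and culture after each survey. Season is a more credible contributor, since carriage can vary appreciably between rainy and dry months. It would affect both arms, so give the survey dates and leave the cause of the rise open.

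Report carriage in each arm as 65% (130/200; approximate 95% CI 58 to 72%) at baseline and 80% (160/200; 74 to 85%) at the final survey. The increase is 15 percentage points in each arm (6 to 24), or 15 points pooled (9 to 21). The main treatment comparison, azithromycin minus placebo at the final survey, is 0 points (−8 to +8), with a prevalence ratio of 1.00 (0.91 to 1.10). If you also give the difference between the arms' changes, it is 0 points (−12 to +12).

You could write: “Carriage rose similarly in both arms, with no evidence of an azithromycin effect on overall carriage one year after the last dose.” Any transient reduction after dosing, or change in macrolide resistance, needs its own analysis.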